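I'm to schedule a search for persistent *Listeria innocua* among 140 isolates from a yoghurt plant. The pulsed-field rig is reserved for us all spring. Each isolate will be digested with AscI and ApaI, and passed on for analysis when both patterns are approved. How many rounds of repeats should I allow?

Instrument time would worry most people, but we have the whole season.

What bothers me is the approval rule, which assumes that every real case can eventually pass. If one class can't, repetition leaves the same gap. Reprocessing mass spectra with an unchanged intensity filter likewise keeps losing the weak ions needed to assign certain compounds.

Here, a clone without an ApaI pattern would sit in the repeat queue indefinitely, and I'd underestimate persistence.

Some *L. innocua* clones, including dominant residents, are untypeable with ApaI despite good AscI patterns. So I'll schedule one repeat round, with fresh plugs and a control known to cut with ApaI. A failed control means fixing the run. If the control and the plug's AscI digest work, a second failure ends the repeats, and the isolate goes forward with "AscI type plus ApaI non-typeable" as its pulsotype.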